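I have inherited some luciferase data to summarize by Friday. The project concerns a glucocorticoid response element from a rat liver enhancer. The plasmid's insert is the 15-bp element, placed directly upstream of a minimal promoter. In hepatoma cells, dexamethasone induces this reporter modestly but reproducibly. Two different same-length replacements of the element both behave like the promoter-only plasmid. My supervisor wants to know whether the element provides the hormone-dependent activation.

The standard move is to equate lost signal with a lost activator, which can exaggerate how much an enhancer needs a site. Within a natural enhancer, a mutated patch may disable its working neighbors, and independent replacements can all share that effect. If I had such a construct, I would delete the surrounding region too. Should activity survive, I would invert the region with and without the mutation and test adjacent sites for repression.

Here, though, the insert is just the element. There is no remaining enhancer for a damaged patch to disable, and no native neighboring repressor came along. Removing the insert would simply recreate the promoter-only plasmid, which has already been measured.

So I will analyze this in the ordinary way. I will normalize each well to its transfection control, divide the hormone-treated value by the vehicle value, and compare that induction among constructs across independent transfections. My summary will say that the element supplies hormone-dependent activation in this plasmid. Whether the complete liver enhancer requires it is a separate question.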